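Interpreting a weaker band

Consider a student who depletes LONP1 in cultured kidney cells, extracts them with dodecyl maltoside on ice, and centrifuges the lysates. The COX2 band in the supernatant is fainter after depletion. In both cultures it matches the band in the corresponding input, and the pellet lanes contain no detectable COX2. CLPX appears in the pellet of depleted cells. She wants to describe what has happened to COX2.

The straightforward reading is correct: these cells contain less COX2, and what remains is extractable. Mild detergent can exaggerate aggregation when a membrane protein pellets in easily dispersed material, and such a pellet calls for comparing sonicated and unsonicated extracts. Here the supernatant accounts for all the COX2, leaving nothing for sonication to release. The student should normalize the input bands to total protein, divide the depleted value by the control value, and report lower abundance with no detectable insoluble COX2. Whether synthesis fell or degradation rose is a separate question.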